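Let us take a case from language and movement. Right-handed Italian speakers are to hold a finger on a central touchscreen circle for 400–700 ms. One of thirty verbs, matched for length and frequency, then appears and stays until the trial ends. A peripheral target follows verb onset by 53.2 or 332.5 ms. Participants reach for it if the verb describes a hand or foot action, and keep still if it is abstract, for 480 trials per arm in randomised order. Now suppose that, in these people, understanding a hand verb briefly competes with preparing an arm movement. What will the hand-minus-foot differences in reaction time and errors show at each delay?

Go/no-go tests of verb interference grew up around simple button presses, and they rely on meaning being processed while the response is being prepared. Your reaching task keeps that property. Participants cannot legitimately move until they have classified the verb, and lifting from the circle separates reaction time from travel time. Hand and foot verbs require the same reach, so general movement costs subtract out.

The main thing I would question is whether a brief competition can cover both delays. Meaning becomes available roughly 150–400 ms after word onset. At 53.2 ms the target arrives before that, but the response must wait for it, so preparation overlaps with comprehension. At 332.5 ms, the target arrives while semantic processing and the decision are still finishing. To escape the cost, participants would need to resolve the competition before preparing the reach, which is more plausible with delays approaching a second. The head start should shorten reaction times overall and may reduce the difference, but is unlikely to erase it.

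Word tasks also rely on people continuing to read for meaning, and each of your verbs appears about 32 times across both arms. Participants could learn word-response pairings. However, familiar words activate meaning readily, and your rule keeps it relevant, so I would expect attenuation at most.

The hand-minus-foot differences should therefore be positive at both delays. Expect hand verbs to give slower reaction times, by roughly ten to a few tens of milliseconds, and slightly more errors, such as withheld or late reaches. The error difference will be noisier, and the longer delay may show a smaller effect, without reversal.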